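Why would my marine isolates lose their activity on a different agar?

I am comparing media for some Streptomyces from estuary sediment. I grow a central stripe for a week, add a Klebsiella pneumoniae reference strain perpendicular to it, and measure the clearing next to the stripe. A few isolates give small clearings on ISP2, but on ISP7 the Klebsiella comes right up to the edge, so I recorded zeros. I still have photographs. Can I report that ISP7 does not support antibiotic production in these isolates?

The detail that stands out is Klebsiella pneumoniae facing Streptomyces on ISP7. With that combination, the indicator can grow beside the producer and still be thinned or missing farther along. This is called a paradoxical zone, or Eagle effect. Measuring only the adjacent clearing gives zero even when a distant stretch is completely inhibited.

Look along the full streaks in your photographs first. If the ends are cropped, the inoculum was uneven or you lack controls, run the plates again.

1. Bring the indicator to 0.5 McFarland and spread it evenly with a swab. A small loop dragged outward runs short of cells and can mimic the effect.
2. Make the streaks as long as will fit, about 2 cm apart, and mark where each begins and finishes.
3. Inoculate replicate plates without Streptomyces identically, matching medium and age. They must show even growth throughout, and differences among them tell you how much thinning is ordinary.
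4. Most importantly, compare every part of each test streak with its control. Divide it into normal, impaired and absent growth, and locate each boundary from the producer's edge.
5. Take end distance minus start distance for each affected stretch. Add up complete and partial inhibition separately.
6. Flag streaks that grow better near the stripe than farther away. Note whether the nearby growth is confluent or made of isolated colonies, which might be resistant variants.
7. Keep flagged isolates and retest with fresh inoculum, also reversing the stroke. True inhibition should return at a similar distance, while depletion follows the swab. A dilution series of culture extract can help confirm an inhibitory compound.

Report inactivity on ISP7 only where the whole streak matches its control. Your ISP2 measurements remain adequate if a single clearing starts at the stripe and normal growth follows.

The evidence for this pattern is narrow, its frequency elsewhere is unknown, and its proposed explanations are untested. If you find it, avoid inferring mechanism or potency.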